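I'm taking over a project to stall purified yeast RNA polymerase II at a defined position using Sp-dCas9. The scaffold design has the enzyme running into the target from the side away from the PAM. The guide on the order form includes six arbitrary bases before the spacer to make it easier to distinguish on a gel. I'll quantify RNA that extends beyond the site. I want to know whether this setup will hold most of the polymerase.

Those six arbitrary bases would dangle from the guide's 5′ end, right where Pol II arrives. With purified E. coli polymerase and no GreB, such a tail makes a PAM-distal block leakier. That is known for one target, and I can't assume the yeast enzyme behaves the same way. Still, easier gel identification isn't worth the risk.

My first choice is to turn the target around. Failing that, I'll order a guide without the padding and another whose 5′ extension is the reverse complement of its first seven bases. In the bacterial setup, that repeat takes read-through from some 40% down to 10%. For Pol II, it is a candidate to test.

I'll compare them in replicate single-round reactions, holding occupancy, time and elongation factors constant, with no-dCas9 and PAM-proximal controls. Should the proximal control leak, I'll look at binding first. I'm striking the six bases from the order today, and I'll use whichever remaining design holds more Pol II.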